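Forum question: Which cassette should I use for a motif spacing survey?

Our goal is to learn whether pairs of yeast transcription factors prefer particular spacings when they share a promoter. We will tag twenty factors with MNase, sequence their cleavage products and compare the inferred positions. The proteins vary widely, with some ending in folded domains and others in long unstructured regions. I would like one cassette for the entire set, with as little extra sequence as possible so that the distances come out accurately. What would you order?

Best answer: Order the established 33-residue linker with its triple FLAG and cloning residues untouched. A minimal linker would probably barely sharpen your flexible-tailed factors, and could abolish cleavage for those whose termini sit far from DNA, silently removing them from the survey. Confirm calcium-dependent cutting for every fusion, and try the opposite terminus where a pattern is unhelpful. Before calculating spacings, learn each factor's cut offsets from isolated, oriented motifs. This default rests on few proteins, so compare any shorter design directly with it.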